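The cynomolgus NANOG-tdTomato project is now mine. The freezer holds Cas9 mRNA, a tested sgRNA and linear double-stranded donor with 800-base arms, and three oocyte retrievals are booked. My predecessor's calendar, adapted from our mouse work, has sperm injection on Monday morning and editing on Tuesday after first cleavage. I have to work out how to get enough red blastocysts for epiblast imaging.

Editing needs to move to Monday. The Tuesday slot assumes that monkeys share the mouse's favorable 2-cell window, but cynomolgus knock-in is best in zygotes and much poorer after cleavage. Holding out for four cells to approach genome activation would be worse still.

I'll be at the microscope from about six hours after sperm injection, giving each embryo 1–3 pl once it has two pronuclei. My needle will hold Cas9 mRNA, donor and CasRx mRNA at 100 ng/µl apiece, plus the sgRNA and three POLQ guides at 50 ng/µl apiece. CasRx should temporarily deplete POLQ, so fewer cuts are lost to microhomology-mediated end joining before the donor can be used.

All three retrievals get their own control-guide group for comparison. I'll assay POLQ by quantitative RT-PCR, tally red blastocysts over everything injected, and sequence the two junctions.

The stage preference has little replication behind it, and NANOG could differ. Still, I would restore Tuesday only after seeing it beat Monday with embryos from the same retrieval.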